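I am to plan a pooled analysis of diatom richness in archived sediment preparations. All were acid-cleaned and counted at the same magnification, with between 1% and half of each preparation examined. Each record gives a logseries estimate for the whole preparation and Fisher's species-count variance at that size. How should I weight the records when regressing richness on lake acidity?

These estimates reach very different distances beyond their data, yet their variances were all evaluated at full size. A variance blind to the amount examined makes a long extrapolation look as trustworthy as a short one. Inverse-variance weighting then gives the weakest records too much say.

Here the thinly counted preparations could steer my slope. Fisher's variance approaches α ln 2 whatever the coverage. In area surveys of 1%, real standard errors are three to five times larger, meaning variances nine to twenty-five times larger. I suspect the same for diatoms, provided the suspensions were well mixed.

I will retrieve each record's species count s, valve count n and examined fraction f, test the logseries fit, and solve s = α ln(1 + n/α). With N = n/f, the total is S = α ln(1 + N/α). Taking U = S − s, x = n/(n + α) and X = N/(N + α), I get

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Simulating and refitting at each coverage should give about 95% interval coverage. If it does, these variances, plus a between-lake component, will set my weights.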